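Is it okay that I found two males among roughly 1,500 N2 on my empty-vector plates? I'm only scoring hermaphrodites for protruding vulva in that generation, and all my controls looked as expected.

Yes, that's fine. Two in 1,500 is about 0.13%, right within the usual 0.1 to 0.2% for N2. These males arise through occasional spontaneous loss of an X chromosome during meiosis, so they don't suggest a problem with your stock or the empty vector.

Leave them out of the denominator and score the hermaphrodites as planned. Any mating would only change the sex ratio of the next generation, so if you propagate from those plates, pick L4 hermaphrodites, which won't have mated yet.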